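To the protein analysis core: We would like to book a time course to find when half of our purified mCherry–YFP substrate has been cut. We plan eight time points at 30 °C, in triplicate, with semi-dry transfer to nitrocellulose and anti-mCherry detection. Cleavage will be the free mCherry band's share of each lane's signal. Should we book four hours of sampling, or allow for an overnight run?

Reply: Please hold the booking, because your halfway point is defined by two different species giving equally bright bands. Equal brightness means equal amounts only when they are detected equally well. If a product registers weakly, it catches up with its precursor long after the true midpoint. Free mCherry can behave this way, so you could schedule an overnight run for a reaction that is half finished before your first sample.

The evidence is limited and the cause unconfirmed, but anti-mCherry ratios can understate cleavage severalfold, even with clean bands. Send us equal amounts of uncut and fully digested substrate first, and we will run them on one membrane. The digested sample's product signal divided by the uncut sample's signal gives a response factor, k. With product signal P and uncleaved signal U, the cleaved fraction is then P/(P + kU). Meanwhile, follow one pilot reaction by FRET loss, scaled between those same controls, and book your eight time points around the midpoint that it gives.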